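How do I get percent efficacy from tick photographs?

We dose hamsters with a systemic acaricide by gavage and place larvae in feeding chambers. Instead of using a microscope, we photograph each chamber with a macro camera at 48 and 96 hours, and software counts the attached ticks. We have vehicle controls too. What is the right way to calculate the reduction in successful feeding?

Collect the replete larvae that come off each hamster. Apply equal numbers to all animals, house them singly over water, and make sure detached larvae can reach it or are retrieved from the chamber. Search twice a day from infestation through 96 hours, and beyond that while live larvae are feeding.

Your efficacy is 100 × (1 − T/C), where T is the mean replete count per treated hamster and C is the control mean. Keep the larvae about eight weeks and calculate it again from nymphs. Confirm that all controls produced replete larvae, and report how many treated hamsters did. One failed gavage could explain every survivor, so measure plasma drug as well.

A camera shares the microscope's weakness. Hidden larvae feed and leave unrecorded, dead ones remain in the picture, and newly exposed ones cancel out departures. Subtracting image counts can therefore suggest total protection while ticks are feeding successfully. I can't say how large that error is with photographs, but you can compare both estimates on the same animals. Don't publish efficacy from the images alone.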